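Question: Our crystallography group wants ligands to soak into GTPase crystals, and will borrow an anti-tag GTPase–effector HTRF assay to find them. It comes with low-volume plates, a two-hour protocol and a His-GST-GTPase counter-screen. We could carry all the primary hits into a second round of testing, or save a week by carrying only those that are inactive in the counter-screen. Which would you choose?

Best answer: The shortcut selects for compounds that do nothing to a reagent made from the protein you want them to bind. Wherever a control and an experiment share the target, a real effect can appear in both, so demanding a silent control may select against success.

In your case, ligands of the GTPase can reduce the His-GST-GTPase signal. One unconfirmed explanation is that they alter contacts between molecules dimerised through GST. Meanwhile, compounds that bind the effector should pass untouched. The evidence is too thin to predict your losses, but you could spend your crystals on a set that has been stripped of useful ligands.

Carry them all forward, since a response in that counter-screen is insufficient to call a hit spurious. In the second round, titrate each against the primary pair, His-GST-GTPase and plain His-GST. Give the two controls the same protein concentration, antibodies and buffer. Drop compounds that suppress His-GST about as potently as the primary pair. Those that suppress the tagged GTPase and spare His-GST are candidates, though some may just aggregate or unfold it. Before soaking, check them and the other survivors by thermophoresis against GTPase lacking GST.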